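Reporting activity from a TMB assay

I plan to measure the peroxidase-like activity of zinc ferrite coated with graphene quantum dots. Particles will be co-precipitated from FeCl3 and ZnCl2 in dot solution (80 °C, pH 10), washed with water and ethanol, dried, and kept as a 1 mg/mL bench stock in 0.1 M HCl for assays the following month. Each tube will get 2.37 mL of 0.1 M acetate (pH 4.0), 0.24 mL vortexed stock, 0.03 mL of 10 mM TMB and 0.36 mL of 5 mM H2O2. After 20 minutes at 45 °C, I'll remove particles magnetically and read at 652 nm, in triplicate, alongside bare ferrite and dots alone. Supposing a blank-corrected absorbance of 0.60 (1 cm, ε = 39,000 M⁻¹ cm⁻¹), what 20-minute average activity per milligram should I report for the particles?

You shouldn't report a particle activity from that stock, because a month in 0.1 M HCl will probably have dissolved a substantial part of the ferrite.

The arithmetic gives 15.4 µM oxidised TMB, or 46 nmol in 3.0 mL. Over 20 minutes and a nominal 0.24 mg, that is 9.6 nmol/min/mg, but it describes only the aged mixture.

Small co-precipitated ferrite particles leach zinc and iron at pH 1, and a coating of dots is unlikely to seal them. Your stock holds roughly three times the acid needed for complete dissolution. Even 10% dissolution would put roughly 70 µM iron in the assay, and dissolved iron itself catalyses TMB oxidation by peroxide. Both the particle mass and the source of the colour are therefore uncertain, and neither control resolves that. The carried-over acid will also lower your buffer to roughly pH 3.5.

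Store the particles dry, disperse them freshly in water or acetate, and repeat the assay. Test the particle-free supernatant alongside to measure any contribution from leached iron.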